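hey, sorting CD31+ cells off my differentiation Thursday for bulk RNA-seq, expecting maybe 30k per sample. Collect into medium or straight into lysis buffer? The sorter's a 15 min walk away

I'd sort straight into lysis buffer. With only 30k cells you can lose a good share in the spin, and lysing immediately protects the RNA on the walk back.

The catch is dilution by sheath fluid. On a 100 µm nozzle, 30k cells is roughly 100 µl, though it's worth asking the operator. Collect into 500 µl of RLT Plus with 1% beta-mercaptoethanol in 1.5 ml low-bind tubes, keeping at least 3.5 volumes of buffer per volume sorted. Extract with a micro column kit, scale the ethanol to the actual volume, remove genomic DNA and elute in about 14 µl. If you expect larger volumes, 750 µl of TRIzol LS takes 250 µl of sample, provided the core allows phenol.

Keep the cells cold, filter just before sorting and include a viability dye. Have the stream aimed into the liquid, then vortex each tube as soon as it finishes, spin briefly and put it on dry ice. Store at -80°C and extract all the samples together. Expect tens of nanograms up to perhaps 150 ng, so plan on a low-input library prep and check quality on a Bioanalyzer Pico chip or high-sensitivity TapeStation.

Medium is better only if you also need live cells. In that case, use serum-coated tubes, carry them on ice and spin at 400 g for 5 minutes at 4°C. Even when sorting into lysis buffer, put a thousand or two spare cells into FACS buffer and rerun them, since that's your only chance to check purity.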